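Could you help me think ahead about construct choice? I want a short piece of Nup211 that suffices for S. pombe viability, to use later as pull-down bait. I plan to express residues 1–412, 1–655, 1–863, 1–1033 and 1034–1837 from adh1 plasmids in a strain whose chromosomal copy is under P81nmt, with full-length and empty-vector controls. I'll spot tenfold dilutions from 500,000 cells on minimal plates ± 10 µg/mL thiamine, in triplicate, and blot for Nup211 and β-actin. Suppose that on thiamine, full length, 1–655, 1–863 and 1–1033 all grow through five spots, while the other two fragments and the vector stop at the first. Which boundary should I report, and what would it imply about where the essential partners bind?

The straightforward reading is that 1–655 is your shortest rescuing fragment. Three nested constructs agree, and growth in the fifth spot, which receives about 50 cells, puts them roughly four orders of magnitude above the vector.

What could undo this is that thiamine leaves a little transcription, and a blank blot cannot exclude a trace of full-length Nup211 helping the fragments. However, P81nmt is the weakest of the nmt series, and the vector strain has the same leak and fails to grow, as do two other fragment strains. To mislead you, 1–655 would have to lack an essential function yet make that inadequate trace work well enough to match full length across the dilution series. That is much less likely than the fragment doing the job itself, and would be more persuasive if rescue were marginal.

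The straightforward reading therefore holds. Report residues 1–655 as the shortest tested fragment that supports viability when Nup211 is shut off. Provided your blot shows that 1–412 is expressed, the end of the minimal N-terminal fragment lies between residues 412 and 655. The contacts needed for growth probably lie within 1–655, with the remainder dispensable under these conditions. Residues 413–655 could supply a binding site, or could support folding, dimerisation or localisation, so partners need not bind that stretch directly. Use all of 1–655 as bait, with 1–412 as the non-rescuing comparison.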